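How far can a dose be trusted away from the case that produced it?

Antifungal peptides are often rated in low-salt buffer. In growth medium, one may lose much of its potency while a close relative loses none, probably through differences in salt tolerance and assay conditions. No single multiplier converts both doses.

Dissolved polyethylene glycol clumps polymer-coated beads. Scale the dose from long chains to short ones by simple theory, and every tube may stay dispersed. Short chains need far more, possibly because they slip into the coating.

In both, the conversion assumes that the new case keeps a property of the old one.

**Worked case.**

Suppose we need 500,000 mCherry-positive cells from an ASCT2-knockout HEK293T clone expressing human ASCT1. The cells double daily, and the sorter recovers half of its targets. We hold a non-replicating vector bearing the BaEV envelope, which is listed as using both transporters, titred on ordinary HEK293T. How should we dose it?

Ordinary cells correspond to the buffer or the long chains, and the assumed property is efficient entry through ASCT2. Without it, the titre will promise too many red cells.

For beads, a more concentrated stock can close the gap, but here the gap is generally too wide. Human ASCT1 alone, although good at mediating fusion, gives an effective BaEV titre a thousandfold or more below nominal. An MOI of 3 labels about 0.05–0.3% of cells, where ASCT2 gives over 75%. Our harvest would require sorting 330 million to two billion cells.

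We should therefore change to VSV-G, which needs neither transporter. If BaEV must stay, we test several doses on the exact clone, subtract the background seen in receptor-free cells, and size the sort from that measured fraction.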